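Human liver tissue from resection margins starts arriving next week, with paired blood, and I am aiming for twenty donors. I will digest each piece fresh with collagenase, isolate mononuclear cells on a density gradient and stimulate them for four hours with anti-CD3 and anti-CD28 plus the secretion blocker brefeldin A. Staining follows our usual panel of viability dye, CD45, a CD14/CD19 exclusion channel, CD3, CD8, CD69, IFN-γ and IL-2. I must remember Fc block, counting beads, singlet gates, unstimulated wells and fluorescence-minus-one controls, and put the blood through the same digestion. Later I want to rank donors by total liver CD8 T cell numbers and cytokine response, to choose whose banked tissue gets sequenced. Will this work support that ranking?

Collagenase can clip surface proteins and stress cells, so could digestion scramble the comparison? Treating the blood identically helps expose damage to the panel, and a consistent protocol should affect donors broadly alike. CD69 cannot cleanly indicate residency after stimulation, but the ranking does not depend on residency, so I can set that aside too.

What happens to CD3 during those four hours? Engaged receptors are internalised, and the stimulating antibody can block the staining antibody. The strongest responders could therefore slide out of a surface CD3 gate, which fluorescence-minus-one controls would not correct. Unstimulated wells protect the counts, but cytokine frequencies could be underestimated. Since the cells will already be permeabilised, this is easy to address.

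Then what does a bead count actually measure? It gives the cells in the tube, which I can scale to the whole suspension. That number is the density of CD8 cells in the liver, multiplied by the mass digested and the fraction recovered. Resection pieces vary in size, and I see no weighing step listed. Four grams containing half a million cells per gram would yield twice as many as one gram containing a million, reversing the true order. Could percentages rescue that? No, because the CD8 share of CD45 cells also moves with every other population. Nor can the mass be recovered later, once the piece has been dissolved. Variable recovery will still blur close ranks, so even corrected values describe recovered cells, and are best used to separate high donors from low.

Does every recovered CD8 cell then reach my total? Anything staining for CD14 or CD19 is removed first, and this is our usual panel, so I should ask whether it suits liver. On lineage grounds I would expect to lose only myeloid cells and B cells. No argument from the protocol goes further, and it took experiments, so far only a few, to suggest that some liver CD8 T cells display CD14, seemingly picked up from myeloid neighbours. They are often especially good cytokine producers, and range from a small minority to nearly half in some donors. Not every lab finds them so common, so I must look at CD14 on fresh, lymphocyte-sized CD3-positive, CD8-positive singlets in my own samples.

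As written, the work risks misranking donors, by an amount I cannot yet predict. I will move CD14 to a separate colour and keep those T cells in both the counts and the responses. I will also weigh each piece to report cells per gram, and stain CD3 after permeabilisation with a compatible clone.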